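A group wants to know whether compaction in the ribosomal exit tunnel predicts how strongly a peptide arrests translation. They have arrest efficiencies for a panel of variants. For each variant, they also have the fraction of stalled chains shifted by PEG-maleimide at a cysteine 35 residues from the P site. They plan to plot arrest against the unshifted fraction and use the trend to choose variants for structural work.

The plot first needs a valid compaction axis. Model labelling at distance d as f(d) = P × a(d), where a is relative exposure and P is that variant's plateau outside the tunnel. For an emerged cysteine, a = 1, so the proposed axis measures only 1 − P. Extended chains can have lower P, which could invert the trend.

To remove P, scan from about 45 inward to 20 residues, estimate P from the flat outer region, and calculate a = f/P. Plot arrest against the interval where a crosses one half. Larger distances mean greater compaction.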